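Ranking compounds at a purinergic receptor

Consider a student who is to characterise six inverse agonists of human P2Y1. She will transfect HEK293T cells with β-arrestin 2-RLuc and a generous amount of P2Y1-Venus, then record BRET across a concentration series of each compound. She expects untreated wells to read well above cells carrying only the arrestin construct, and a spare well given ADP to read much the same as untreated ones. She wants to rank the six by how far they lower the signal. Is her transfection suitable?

She should keep the generous transfection and measure the compounds as planned. An inverse agonist is detected by the signal it removes, and high P2Y1 expression supplies the raised baseline that this requires.

The same conditions do cause trouble when the aim is to measure an agonist. Abundant P2Y1 has recruited arrestin before any ligand arrives, so ADP produces no detectable further rise. Someone studying ADP would have to titrate the receptor plasmid down at fixed arrestin before concluding anything from a flat response. All six of this student's compounds, however, are inverse agonists. With little receptor she would gain an ADP response that she does not need and lose the decrease that she wants to measure.

The procedure is therefore the ordinary one.

1. Transfect the test cells with the same high amount of receptor plasmid and a fixed amount of arrestin plasmid. Prepare cells with tagged arrestin alone alongside them.

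2. Check that donor luminescence is comparable between the preparations.

3. Add vehicle or the concentration series of each compound. Include 10 µM MRS2179 as a reference inverse agonist, and read BRET after 15 minutes.

4. Subtract the arrestin-alone ratio from the vehicle ratio. The difference is the baseline available for a compound to reduce.

5. Subtract the vehicle ratio from each treated ratio, plot the change against concentration, and compare the plateaus across independent transfections.

The baseline probably comes from spontaneous receptor activity, as it survives degradation of ADP in the medium by apyrase, although nucleotides released close to the receptor could contribute. High expression is the right condition for seeing the decrease in either case. The unresponsive ADP well is expected and does not mean that the plate has failed. She should rank her six compounds at the high receptor level.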